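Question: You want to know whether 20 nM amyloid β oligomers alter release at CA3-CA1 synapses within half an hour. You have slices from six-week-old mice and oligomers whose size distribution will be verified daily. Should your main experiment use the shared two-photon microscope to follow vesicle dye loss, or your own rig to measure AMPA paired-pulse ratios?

Model answer: Inconsistent aggregation is the familiar concern, but daily verification covers it.

The options differ in what stands between the event and the reading. An intermediate that responds to the treatment adds its own change, which can erase the one being sought.

The ratio has AMPA receptors as its intermediate. Oligomers may desensitize them at rest, biasing the ratio upward just as increased release pulls it down, and you would wrongly report no effect. This proposal awaits replication, and findings conflict on whether desensitization normally reduces the ratio, so it needs checking in your preparation.

Choose the microscope, because FM1-43 unloading bypasses those receptors. A steady ratio would leave altered release possible, whether the increase seen at low doses or the decrease at higher ones. Use your rig for a supporting test, giving both oligomer and vehicle slices 100 µM cyclothiazide to block desensitization, at least 10 minutes before baseline. Since cyclothiazide can itself affect release, include time-matched slices without it.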